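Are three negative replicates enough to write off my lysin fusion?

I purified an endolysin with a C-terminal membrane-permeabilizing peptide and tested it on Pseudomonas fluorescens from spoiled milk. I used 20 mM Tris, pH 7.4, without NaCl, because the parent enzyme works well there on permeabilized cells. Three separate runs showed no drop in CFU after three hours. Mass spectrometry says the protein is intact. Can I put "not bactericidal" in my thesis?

Not yet, because all three runs asked about one solution. Leaving out NaCl does not ensure that a fusion can work, and its parent may prefer a different buffer. Swapping the buffering compound or raising the pH by about half a unit can sometimes turn no effect into a thousandfold kill or more.

The essential experiment varies buffer, pH and time together. Split washed cells, at roughly 10^6 CFU/mL, among Tris pH 7.4, Tris pH 8.0, HEPES pH 7.4 and HEPES pH 8.0, all at 20 mM. Include water, pH 6.0 and pH 9.0 if your prep stretches that far, remembering that the extremes are poorly buffered. Adjust the solutions at incubation temperature, as Tris drops around 0.03 pH units for each degree warmer. The usual temperature is 37°C, but your organism may not tolerate that, so use about 28°C.

Alongside each treated suspension, run one with an equal volume of enzyme storage buffer, introducing as little salt as possible. Withdraw aliquots at 0, 1, 3, 6 and 12 hours, neutralize, and count colonies. Don't substitute OD readings. Your log reduction is log10(control CFU/treated CFU), using the control from the same solution and time. Blank plates are reported at the detection limit, and a dying control invalidates its condition.

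If something works, try doses from 2.5 to 40 µM in the best condition relevant to your purpose, since more enzyme can kill less. Then require a predefined effect, such as one log, in three independent cultures. Nobody has established a universally best buffer, so give any competing construct the full set too.

Write "conditionally active" for a confirmed hit. If everything is negative, list the conditions and move on. Dairy use needs separate tests with realistic salts, milk residue, cold, contact times and strains. Failure in a required formulation rules out only that application.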